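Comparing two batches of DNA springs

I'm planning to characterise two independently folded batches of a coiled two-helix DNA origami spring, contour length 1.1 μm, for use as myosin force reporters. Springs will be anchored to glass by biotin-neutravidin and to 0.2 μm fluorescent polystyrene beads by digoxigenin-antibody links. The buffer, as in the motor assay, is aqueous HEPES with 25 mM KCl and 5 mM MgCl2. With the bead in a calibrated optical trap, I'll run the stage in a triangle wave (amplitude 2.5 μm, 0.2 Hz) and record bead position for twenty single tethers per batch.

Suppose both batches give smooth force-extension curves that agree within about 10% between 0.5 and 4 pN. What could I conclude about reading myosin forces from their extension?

Let's first ask whether a moving calibration describes a spring held by a slow motor. Our stage travels at 1 to 2 μm/s, depending on how amplitude is defined. Drag on a 0.2 μm bead is then roughly 0.002 to 0.004 pN, negligible beside 0.5 pN even if the nearby glass doubles it. The spring should relax in milliseconds, against a five-second cycle, so we are effectively at equilibrium. Slow structural changes would show up as a gap between the stretching and relaxing curves we already record.

Next, could both batches share a geometrical error? Stage travel includes slack, bead displacement in the trap and the effects of bead radius and tether angle. Ignoring these could shift extension by roughly 100 nm, but the usual conversion to end-to-end length handles them. The sweep can also exceed the tether length and pull the bead from the trap, so we use only the portion within the trap's calibrated range. Neither issue undermines properly reduced curves from 0.5 to 4 pN.

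We could therefore conclude that the springs fold reproducibly and that a pooled force-extension curve can report myosin force over that range, particularly as the buffer, including its magnesium, matches the motor assay. We should use the measured nonlinear curve and allow about 10% for batch variation, plus trap calibration error, tether-to-tether scatter and extension error multiplied by the local stiffness. Extensions averaged over a motor dwell should give sound forces, while values outside 0.5 to 4 pN would need further calibration.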